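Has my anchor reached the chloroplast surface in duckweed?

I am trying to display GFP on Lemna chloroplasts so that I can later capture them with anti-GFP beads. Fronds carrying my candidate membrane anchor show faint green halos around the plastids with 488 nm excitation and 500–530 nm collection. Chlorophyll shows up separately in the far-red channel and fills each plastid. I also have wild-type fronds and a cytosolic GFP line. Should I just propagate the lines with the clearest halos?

Best answer: Find out whether the halos are GFP before selecting on them. Chloroplasts can give off background in the green window, including at their edges, so a separate red image and a hollow shape offer no guarantee. You could end up choosing your most autofluorescent plants.

The most informative check is green-channel lifetime imaging. Compare the halos with chloroplast interiors and with a plastid-free region of your cytosolic line. GFP generally has a lifetime of 2–3 ns and background is usually shorter, but use your measured references. With only a spectral detector, record GFP and wild-type chloroplast spectra and unmix the halos against them.

Evidence on how strong this effect is across species is thin, so view wild-type fronds with the same power, gain and contrast. Also scan for cleaner wavelengths, starting around 482 nm excitation and 525–542 nm collection. Treat halos that fade while cytosolic GFP stays bright as background.

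Keep lines whose halos carry GFP's signature, then use markers or immunogold to distinguish envelope from surrounding cytosol. Bead accessibility will need its own test.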